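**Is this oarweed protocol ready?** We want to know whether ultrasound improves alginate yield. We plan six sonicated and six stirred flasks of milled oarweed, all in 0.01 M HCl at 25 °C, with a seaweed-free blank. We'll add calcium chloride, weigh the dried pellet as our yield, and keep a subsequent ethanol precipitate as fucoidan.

**Best answer.** Your comparison rests on a total that several materials can feed. A treatment that increases any of them gets credit for increasing the target, and a blank lacking them can't warn you. Rehydration scores based on drink minus urine have this flaw: they count stool water as retained, flattering rich milk drinks that are poorly absorbed.

If ultrasound frees more fucoidan, your pellets could likewise grow, and you'd announce an alginate gain that never occurred.

That is a suspicion for oarweed. In sugar kelp, however, calcium pellets from this weak acid can be mostly non-alginate, holding more fucose than mannuronic acid and overstating yield severalfold. Alginate can also turn up in the supposed fucoidan fraction.

Add sugar analysis before you start. Hydrolyse both washed precipitates from each treatment, including a known alginate to estimate recovery. Measure fucose and mannuronic and guluronic acids, label the fractions by what they contain, and judge ultrasound on measured alginate per gram of dry seaweed.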